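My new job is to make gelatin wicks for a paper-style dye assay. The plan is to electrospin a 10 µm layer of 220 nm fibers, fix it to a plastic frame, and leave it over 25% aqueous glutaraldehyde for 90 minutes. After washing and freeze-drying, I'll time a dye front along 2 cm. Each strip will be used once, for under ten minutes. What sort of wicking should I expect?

Long-term breakdown is what people usually fear with gelatin, but a ten-minute test hardly asks for durability.

What catches my attention is that the function lives in tiny gaps, and the step meant to preserve them also supplies water. Any material that softens when damp has a chance to flow until enough crosslinks have formed. Whatever shape it has reached by then is the one I keep.

Here the chamber air will be very humid, and the frame only holds the edges. The fibers may thicken and join, possibly into a film. So I should expect wicking that could be slow or patchy, and I might wrongly dismiss gelatin as a wick. Weaker solution is no escape, since its vapor is just as humid.

I'll change what lies underneath. First I'll spin about 175 µm of polyvinylpyrrolidone (PVP), using 10% w/v in ethanol, then the gelatin, and crosslink the two together in the hood as planned. The PVP will end up as a film. My instinct says it would swallow the gelatin, but in practice the fibers stay distinct at their original diameter, apparently because the PVP draws off moisture.

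The backing can carry each strip into its holder, provided I don't bend it sharply, and then dissolve in the wash. Nobody knows how large the benefit is, so I'll make gelatin-only strips too, and check both kinds by electron microscopy before timing any dye.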